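A hasty reader who sees "synapsin promoter" on a gene vector will conclude that only neurons express it. In the newborn gerbil cochlea, however, it can also label most inner hair cells, possibly because the local dose is high. Thin sections contain so few hair cells that this is easily missed.

The mouse BCMA gene seems equally exclusive to antibody-secreting cells. Yet using it to drive Cre, which leaves a heritable mark, labels the entire animal, probably through a pulse of expression in early embryos. In both cases, a reputation for specificity depends on where people looked.

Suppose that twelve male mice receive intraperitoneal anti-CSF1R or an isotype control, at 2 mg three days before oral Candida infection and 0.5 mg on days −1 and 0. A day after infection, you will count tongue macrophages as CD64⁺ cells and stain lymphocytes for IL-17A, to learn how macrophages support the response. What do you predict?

Start by matching the parts.

| Selector | Intended cells | Overlooked cells |
|---|---|---|
| Synapsin promoter | Neurons | Inner hair cells |
| BCMA | Antibody-secreting cells | Probably early embryonic cells |
| CSF1R and CD64 | Macrophages | Langerin⁺ dendritic cells |

The comparison warns that another cell's loss could be mistaken for macrophage depletion. It cannot tell you that the intended cells largely escape, which is an unexplained fact about this tissue.

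Expect Langerin⁺ dendritic cells to be mostly gone, and Langerin⁻ macrophage-like cells to remain near control numbers. IL-17A producers should decline, probably because those dendritic cells supply IL-1β, IL-6 and IL-23. CD64 will mislead you, since the lost cells carry plenty of it. Replace that borrowed definition by dividing live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, after a digest containing trypsin. Take absolute counts with beads, and use Ly6C and CCR2 to separate recruited monocytes, which could conceal a partial loss of residents.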